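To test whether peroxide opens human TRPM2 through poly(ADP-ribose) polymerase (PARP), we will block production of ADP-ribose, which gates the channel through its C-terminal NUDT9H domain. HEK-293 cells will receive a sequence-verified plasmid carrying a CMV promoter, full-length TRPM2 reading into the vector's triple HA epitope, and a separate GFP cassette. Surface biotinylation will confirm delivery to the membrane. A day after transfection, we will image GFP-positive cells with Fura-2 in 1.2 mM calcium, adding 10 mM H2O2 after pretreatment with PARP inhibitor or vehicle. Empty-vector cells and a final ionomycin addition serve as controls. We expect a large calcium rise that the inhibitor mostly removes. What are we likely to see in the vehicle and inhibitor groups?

The pathway makes sense to me: peroxide damages DNA, PARP makes polymer, and its breakdown supplies ADP-ribose. HEK-293 cells have that machinery, and 1.2 mM calcium is plenty for influx. GFP comes from a separate cassette, so it won't burden the channel, and biotinylation will catch a trafficking failure.

But if TRPM2 reads into the triple HA, that puts roughly thirty extra residues on the C terminus, directly on NUDT9H. That domain has to bind ADP-ribose, change shape and pass the movement on through contacts with the rest of the tetramer. An extension there could spoil gating while leaving assembly and delivery intact. Would any of your controls notice? Sequencing confirms the design, biotinylation confirms location, and ionomycin confirms that the dye responds. None shows that this channel can open. Some tags may be tolerated, so I can't be certain, but your large response depends on this one being harmless in a very sensitive place.

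Then there's the 10 mM peroxide, which is enough to disturb calcium stores and pumps without TRPM2. You could get a slow rise even with a dead channel, though the empty-vector cells will reveal that. And if the channel can't respond to ADP-ribose, blocking its production has little to remove, which could look misleadingly like PARP independence.

So my leading expectation is a small or drifting rise in both vehicle and inhibitor groups, close to empty vector, despite good surface labeling and a normal ionomycin response. That outcome would say nothing about PARP's role. I'd restore the native stop codon and run the inhibitor comparison with untagged TRPM2, first confirming that its peroxide response clearly exceeds empty vector.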